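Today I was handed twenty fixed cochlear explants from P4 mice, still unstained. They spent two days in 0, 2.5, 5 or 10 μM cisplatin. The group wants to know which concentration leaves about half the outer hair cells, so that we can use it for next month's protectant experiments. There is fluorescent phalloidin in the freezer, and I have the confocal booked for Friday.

I first need to decide what qualifies as a surviving cell. Phalloidin will show me bundles, but cisplatin can leave a bundle standing after the body has gone. If I include those decapitated remnants, the drug will look milder than it is and I could pick too high a dose. I could accept that shortcut for gentamicin, which leaves few of them.

So I will stain for myosin VIIa too, and require a labeled body beneath every bundle I credit. On Friday I will take stacks over 220 μm at 20% from either end, keeping apex and base apart. I must follow each cell plane by plane, since flattening could lend it a neighbor's body.

My sheet needs columns for bundle plus body, bundle only, and body only. Intact survival is the mean of the first column as a percentage of its control mean. The third gets its own report.

I expect several percent of cells to be decapitated at 5 μM, but have little basis for predicting the other doses. Dividing bundle-only counts by all bundles will tell me at each one.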